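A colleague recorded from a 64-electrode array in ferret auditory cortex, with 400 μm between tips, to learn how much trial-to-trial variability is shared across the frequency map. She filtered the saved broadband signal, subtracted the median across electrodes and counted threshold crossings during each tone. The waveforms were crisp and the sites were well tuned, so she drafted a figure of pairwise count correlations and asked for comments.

This figure could overstate how much variability the neurons share. The median removes only what is common to the whole array, and leftover background can carry several electrodes over threshold at once without spoiling waveforms or tuning.

She should first count crossings that coincide within ±0.5 ms. Chance is about the partner's rate times 1 ms. A widespread excess calls for whitening across channels before detection.

Take X to be the live channels, high-passed at 300 Hz and median-subtracted. Decompose their covariance as EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize tiny eigenvalues. Mark events beyond 3σ in WX, then re-estimate the covariance from X without them, so that it describes the background. Rebuild W and apply it to all of X. Detect negative crossings starting at 6σ of the whitened background, align them to their minima, reject deflections beyond 20σ, and keep the lower of minima within 0.2 ms.

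Support for this procedure is thin and comes from macaques, so she should confirm that excess coincidences fade while most rates and waveforms survive.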